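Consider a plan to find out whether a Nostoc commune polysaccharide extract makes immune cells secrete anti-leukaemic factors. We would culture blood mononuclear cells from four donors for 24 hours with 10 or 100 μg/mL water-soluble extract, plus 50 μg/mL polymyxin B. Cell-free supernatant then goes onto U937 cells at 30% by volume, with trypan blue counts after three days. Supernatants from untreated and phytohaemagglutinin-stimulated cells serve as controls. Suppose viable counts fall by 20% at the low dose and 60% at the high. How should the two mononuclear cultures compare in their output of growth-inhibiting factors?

A monocyte in the first culture meets the extract within minutes and, if stimulated, releases cytokines such as TNF and IL-1 over the following hours, with lymphocytes contributing later. At 24 hours the cells are removed, but their products and most of the dissolved extract remain. A U937 cell then spends three days in 30% of that mixture, including up to 3 or 30 μg/mL extract and 15 μg/mL polymyxin B.

Carried-over extract could act directly, and it rises with dose just as any secreted factors would. To reverse the ranking or erase the difference, however, it would have to supply essentially all the additional inhibition at about 30 μg/mL. That would be unusually potent for a large, water-soluble polysaccharide, which does not readily cross membranes and generally needs much higher concentrations to inhibit growth directly. Primary monocytes are also usually more responsive to such material than undifferentiated U937 cells, while U937 cells are sensitive to the cytokines that monocytes release. A direct contribution, including one from impurities, is possible but is unlikely to dominate. Extract incubated with polymyxin B without mononuclear cells, then transferred identically, would check it.

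Polymyxin B could itself affect either cell type, so the untreated control should contain it too. Its concentration is the same at both extract doses, making it a poor explanation for their difference. Nutrient exhaustion is also unlikely to matter, because the mononuclear cells barely divide in 24 hours and the U937 cells receive 70% fresh medium.

The likeliest reading is that the culture given 100 μg/mL released more growth-inhibiting activity than the one given 10 μg/mL. The 60% and 20% reductions do not mean three times the output, because growth responds nonlinearly to cytokine concentration. A numerical ratio would require diluting each supernatant to find the volumes that give equal inhibition.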